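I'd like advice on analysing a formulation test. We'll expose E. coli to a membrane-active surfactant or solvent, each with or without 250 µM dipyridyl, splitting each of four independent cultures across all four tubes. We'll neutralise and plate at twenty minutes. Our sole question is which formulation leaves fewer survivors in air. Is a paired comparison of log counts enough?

Uneven inocula would be the first worry, but splitting each culture takes care of that.

This resembles a radical-rescue test, in which an inhibitor's unexpected behaviour in damaged cells can mislead. Dipyridyl that is benign alone can boost the radical signal, DNA damage and killing from a membrane-active agent. Results are inconsistent between labs, so a claim about radicals would need verified suppression and an anaerobic check. However, the error arises only when survival is used to infer mechanism. You are asking about survival itself, and any extra killing belongs in your answer.

Use the paired analysis. Within each culture, subtract the mixture's log10 CFU from that of surfactant alone, and check the mean difference and its confidence interval to see which way your surfactant goes.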